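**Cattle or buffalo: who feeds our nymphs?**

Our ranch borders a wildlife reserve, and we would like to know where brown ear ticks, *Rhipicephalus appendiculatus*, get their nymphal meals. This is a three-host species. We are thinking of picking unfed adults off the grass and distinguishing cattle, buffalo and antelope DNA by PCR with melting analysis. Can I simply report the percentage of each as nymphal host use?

**Best answer**

Validate that reading first, because each adult has also fed as a larva. In laboratory-reared, membrane-fed *Ixodes ricinus*, DNA of the larval host appears in some adults, at times as the only host found. Results are mixed between labs, and they cannot settle what your species and assay will do. If the same happens, a tick that fed on buffalo and then cattle could be scored as a buffalo-fed nymph.

Obtain adults reared on one known host species as larvae and another as nymphs, including some that have just molted. Run them beside adults never exposed to the larval blood type.

- Larval-host signal above the controls means you should not assign stages.
- A similar frequency in controls means you should fix contamination or specificity and retest.
- Many nymphal-host detections with no larval-host detections support your reading for the hosts, ages and assay tested.
- Very few detections leave the matter open.

Until you have the supportive outcome, publish your percentages under "larval or nymphal meal, stage unresolved."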